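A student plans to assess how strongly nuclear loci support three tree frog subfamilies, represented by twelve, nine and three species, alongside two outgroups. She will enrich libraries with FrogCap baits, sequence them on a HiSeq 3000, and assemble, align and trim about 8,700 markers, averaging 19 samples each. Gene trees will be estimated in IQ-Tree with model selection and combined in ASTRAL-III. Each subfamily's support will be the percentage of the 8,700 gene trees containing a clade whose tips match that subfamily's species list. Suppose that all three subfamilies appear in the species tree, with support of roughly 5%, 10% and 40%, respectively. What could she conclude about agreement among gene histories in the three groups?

Let's follow one locus. It starts in up to 26 frogs, but after capture, assembly and trimming it survives in about 19, or 73%. Could those gaps distort the species tree? ASTRAL uses whichever quartets each gene supplies, and 8,700 loci provide plenty, so that is unlikely unless particular species are nearly absent.

Now our locus reaches the scoring step. If it lacks even one subfamily member, it cannot match the species list, however faithfully it records that group's history. Assuming independent losses, we get all twelve species with probability 0.73 to the twelfth power, roughly 2%. For nine we get 6%, and for three, 39%. Those figures assume perfect agreement, yet they nearly reproduce her 5%, 10% and 40%. Uneven recovery among loci could easily supply the difference.

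So she cannot conclude that conflict is extensive, or that the smallest subfamily has more consistent histories. Her percentages mainly track group size and completeness, and all three groups could be highly concordant. We should rescore each tree for monophyly of the members present, counting only trees with at least two members and two nonmembers. Gene concordance factors and ASTRAL quartet frequencies would then help show how much disagreement remains.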